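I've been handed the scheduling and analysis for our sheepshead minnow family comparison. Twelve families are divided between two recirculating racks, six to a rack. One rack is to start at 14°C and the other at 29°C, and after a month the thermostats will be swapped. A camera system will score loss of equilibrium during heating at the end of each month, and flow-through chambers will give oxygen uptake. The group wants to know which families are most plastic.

A quick ranking could mistake rack history for inherited differences. Families that are warmed and heat tested first may keep something like 1°C of extra tolerance, plus depressed metabolism, through their cold month. The others probably won't bring anything comparable into the warmth. Swapping thermostats looks fair, but the error would land on six particular families.

I'll ask to start both racks at 14°C and then raise them for four weeks, with oxygen measured before heating. I'll also need some fish at unchanging temperatures to show time and retesting effects.

If the swap stays, I must split every family across the racks and stretch the cooling leg to six to eight weeks. That duration is a reasoned guess from one species, so I'll test successive batches of matching spares for a plateau.

Then I'll estimate the order gap and its confidence interval separately at 14°C and 29°C, remembering that rack and order are confounded. If only the cold shows a gap, I'll base the mean response on month one. Family rankings must agree across orders before I report them.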